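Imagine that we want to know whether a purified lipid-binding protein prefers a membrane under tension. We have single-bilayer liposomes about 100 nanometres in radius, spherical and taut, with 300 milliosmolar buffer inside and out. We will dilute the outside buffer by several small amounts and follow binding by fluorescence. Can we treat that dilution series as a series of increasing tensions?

Ask first what is being swollen. With neutrophil-like cells, I would stop you here. In half-strength medium they can roughly double their volume, yet the force needed to hold a membrane tether shows no detectable lasting rise. Different labs get different answers, so you would have to measure volume and force in your own cells, alongside an isotonic sham. Perhaps folds open, or perhaps the membrane's grip on the cortex weakens as the bilayer tightens. Those explanations remain untested.

Now look at our material. It is a bare bilayer, already pulled into a sphere. It has neither folds nor a cortex. When water enters, the area must grow, and that can happen only by spreading the lipids apart. Tension rises, so we can use the ordinary procedure.

First, check the buffer with an osmometer, because the difference between inside and outside drives the whole experiment.

Second, choose modest steps, such as final outside concentrations of 300, 290, 280 and 270 milliosmolar. Laplace's law says that tension equals the pressure difference times the radius, divided by two. Each milliosmolar of difference remaining after water has entered supplies about 2.5 kilopascals. At our radius, each step therefore adds roughly one millinewton per metre. Bilayers typically fail at around ten, so we have some room.

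Third, make those steps by lowering an impermeant solute such as sucrose. Keep the final salt, pH, lipid and protein concentrations equal, since each can affect binding.

Fourth, run a parallel sample loaded with a self-quenching dye to confirm that the liposomes stay sealed. A leak would let the tension relax.

Finally, add the protein, read fluorescence after the same delay in every tube, and compare each with the 300 milliosmolar sample. Go ahead and plot your dilutions as a series of increasing tensions.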